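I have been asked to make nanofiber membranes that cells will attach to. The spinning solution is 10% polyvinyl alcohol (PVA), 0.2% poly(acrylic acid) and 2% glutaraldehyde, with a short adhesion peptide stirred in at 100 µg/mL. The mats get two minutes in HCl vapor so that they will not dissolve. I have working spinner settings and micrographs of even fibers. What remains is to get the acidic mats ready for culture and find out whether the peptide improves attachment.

Curing makes these fibers insoluble, but it leaves the blended peptide free to escape. If I start with water, buffer or medium, it will leach over a day, and my intact-looking mats will hold cells no better than plain PVA. Extra peptide will not rescue them.

So the first liquid must be 1 M NaOH, which retains the peptide without separate coupling. I will cure promptly, store dry under vacuum, and immerse directly for 12 hours at room temperature, wearing protection against the corrosive base. Only then will I wash with medium until its pH stays unchanged, mount the mats, give them 12 hours of UV, and soak them in medium for 6 hours at 37 °C.

Most cells stick weakly even to plain PVA, so a few hours after seeding I will shake at 50 rpm for 10 minutes before counting attached and floating cells. My peptide-free control needs NaOH too, since alkali can alter adhesion.

The mechanism is unknown, and I should not assume this suits whole proteins or alkali-sensitive peptides.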